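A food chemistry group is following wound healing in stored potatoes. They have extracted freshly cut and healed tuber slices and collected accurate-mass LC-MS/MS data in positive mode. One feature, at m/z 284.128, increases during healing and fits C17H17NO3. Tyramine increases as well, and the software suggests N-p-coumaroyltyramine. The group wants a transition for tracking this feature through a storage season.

A precursor mass counts atoms without locating them. A protonated aromatic amide commonly breaks at the amide bond, producing an acyl ion and a neutral amine. For a singly charged ion, it follows that:

Neutral amine mass = precursor m/z − acyl ion m/z.

Moving one oxygen from the acyl half to the amine lowers the fragment by 15.995 and raises the loss equally, leaving their sum unchanged. Thus 284.128 can be coumaroyl at 147.044 plus tyramine at 137.084, or cinnamoyl at 131.049 plus an oxygenated amine at 153.079. Rising tyramine cannot distinguish them, and shared fragments can make both match the library.

The same arithmetic applies to m/z 323.139 in beer from Fusarium-infected malt, where an apparent coumaroylserotonin can give 131.049 and therefore carry its extra oxygen on the amine. Potato needs its own check.

Read the acyl ion in the tuber spectrum, use it as the product ion and optimize on the extract. Then spike in coumaroyltyramine. A separate peak with a different acyl ion excludes that name, although subtraction alone cannot locate the oxygen within the amine.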